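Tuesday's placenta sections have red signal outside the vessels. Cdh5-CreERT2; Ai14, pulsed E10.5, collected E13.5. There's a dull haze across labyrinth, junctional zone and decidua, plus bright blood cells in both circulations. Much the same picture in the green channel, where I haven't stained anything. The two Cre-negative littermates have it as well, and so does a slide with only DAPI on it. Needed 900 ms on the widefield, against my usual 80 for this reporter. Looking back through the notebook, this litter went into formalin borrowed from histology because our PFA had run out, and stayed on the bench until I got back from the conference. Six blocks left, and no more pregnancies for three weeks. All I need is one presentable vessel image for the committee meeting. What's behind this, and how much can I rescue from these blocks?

This is autofluorescence from the long stay in formalin, since it appears in both channels and without Cre or antibodies. The 900 ms exposure suggests that most tdTomato fluorescence is gone too. That won't return, but your chances of a good vessel image by immunostaining are decent.

The safest route is CD31 with DAB, which sidesteps fluorescence entirely. Cut one block onto charged slides and compare citrate pH 6 with Tris-EDTA pH 9, for 20 and 40 minutes at 95°C. If these are frozen blocks, dry the sections thoroughly first so they stay attached. Block blood peroxidase with 3% hydrogen peroxide for 15 minutes, incubate the primary overnight at 4°C, and use polymer detection. Include a properly fixed placenta to distinguish a failed stain from a masked epitope. Histology may already run this for mouse tissue.

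If the image must show the reporter, try anti-RFP after retrieval, with a far-red secondary and TrueBlack or 0.1% Sudan Black B in 70% ethanol. Run a Cre-negative section alongside, and expect some blood cell signal to remain. An E10.5 pulse can also label trophoblast lining maternal blood spaces, so check against CD31 before calling an RFP outline a fetal vessel.

Should both fail, try isolectin B4 histochemistry to outline fetal capillaries, or H&E to show the architecture. If you see brown-black formalin pigment around blood, ask histology to remove it before staining, because it can pass for DAB.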